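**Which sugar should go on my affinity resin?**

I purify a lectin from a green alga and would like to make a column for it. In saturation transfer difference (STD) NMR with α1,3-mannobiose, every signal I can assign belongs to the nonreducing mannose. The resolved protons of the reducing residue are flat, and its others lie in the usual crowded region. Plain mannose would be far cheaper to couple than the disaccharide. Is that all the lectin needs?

**Best answer**

It may be, but your spectrum would look the same if both residues were required. STD reports nonexchangeable protons within about 5 Å of protein protons. A sugar held through its hydroxyls can escape notice in D2O, particularly when the protons nearest the contact are overlapped. Such a residue can provide roughly a third of the interface while even its linkage proton stays flat. Losing just 1.4 kcal/mol weakens binding about tenfold, which could leave you with a useless column.

Do this before coupling anything.

1. For each resolved proton, calculate (Ioff − Ion)/Ioff from the off-resonance and on-resonance intensities. List the crowded ones as undetermined.
2. Prepare matched samples of α1,3-mannobiose, α1,6-mannobiose and methyl α-mannoside. Begin with 25–50 µM lectin, 1–2 mM sugar and 2 s saturation at 285–288 K.
3. If the disaccharides have distinguishable peaks, consider mixing them so that the original acts as an internal positive control. Should the α1,6 isomer stay silent, rerun it alone, because it may have been outcompeted.
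4. Read the three results together. If everything binds, one mannose suffices, though perhaps with lower affinity. If only the original binds, the second mannose and its linkage probably matter. If just the isomer fails, suspect a steric clash. If just the mannoside fails, suspect extra contacts that either linkage can provide.
5. Confirm by competition, affinity measurements or a structure of the complex. If you can express the lectin, loss of signal in a folded mutant with a blocked site supports specific binding.

Describe any blank as no detectable binding at the concentration used. A tight, slowly dissociating ligand can also give a blank and needs another assay. There is little evidence on how often silent residues prove essential, so let these samples decide your purchase.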